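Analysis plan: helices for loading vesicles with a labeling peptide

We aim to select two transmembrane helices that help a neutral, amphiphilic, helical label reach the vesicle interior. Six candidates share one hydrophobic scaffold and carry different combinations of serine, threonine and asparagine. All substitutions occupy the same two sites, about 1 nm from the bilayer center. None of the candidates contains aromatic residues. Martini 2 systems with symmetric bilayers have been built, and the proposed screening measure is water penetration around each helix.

We will rank by water penetration as proposed. That measure becomes unreliable when candidates place their polar residues at different depths. Residues near the midplane lower the crossing barrier by depleting lipid tails while admitting little water, so a depth series needs a tail count in a thin central slab. Our candidates share both substitution sites and differ only in residue type, which is the case where hydration is a suitable guide.

1. Each candidate and a fully hydrophobic reference will be simulated without the label for at least a microsecond, in identical bilayers and with independent replicas.

2. Any candidate that leaves the transmembrane state will be excluded.

3. In each frame, we will count water beads within 2.5 nm of the helix laterally and 2.0 nm of the membrane center vertically. The mean of this count is W.

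4. Candidates will be ordered by W(candidate) − W(reference), from highest to lowest. Since counts may be only a few percent apart, gaps that replica errors cannot resolve will be reported as ties.

5. The top two, and any tied with them, will advance to free-energy calculations of the label's crossing barrier. If computing time is short, we will compare the free energy of the label's transmembrane state relative to its adsorbed state. That quantity tracks the barrier as long as the crossing peptide stays the same.

Screens of this kind have had mixed results across laboratories, so step 5 will also include a low-ranked candidate to check that wetter means easier crossing in our system. The count does not measure direct attraction between helix and label, although we vary neither aromatic content nor the spacing of the polar sites. We will revisit the cutoffs if the lipids or model change, and we will not extend the ranking to charged, nonhelical or pore-forming cargo.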